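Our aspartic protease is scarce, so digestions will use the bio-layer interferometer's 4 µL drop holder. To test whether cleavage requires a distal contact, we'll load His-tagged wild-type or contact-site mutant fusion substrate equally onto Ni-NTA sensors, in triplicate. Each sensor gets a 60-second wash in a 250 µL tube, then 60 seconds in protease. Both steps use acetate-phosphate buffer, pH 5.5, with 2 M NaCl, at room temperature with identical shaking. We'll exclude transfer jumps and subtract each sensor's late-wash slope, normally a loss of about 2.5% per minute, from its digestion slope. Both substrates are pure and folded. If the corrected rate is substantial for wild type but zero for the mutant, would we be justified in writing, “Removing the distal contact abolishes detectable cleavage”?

Let's see what a zero would mean here. It says the mutant's signal falls as fast in the protease drop as it did late in the wash. Equal loading and pure, folded substrates remove the obvious objections, and wild type would show that the enzyme works in this buffer.

The background loss is plausible, since pH 5.5 weakens the His tag's hold on nickel. Using each sensor's own slope handles differences between sensors, and simple exponential loss at 2.5% per minute barely changes slope over the next minute. Could released substrate accumulate in the drop and rebind? A nanogram or so on the tip would release only enough to reach about a tenth of a nanomolar, so I wouldn't expect much from that.

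But we're still measuring the background in a 250 µL tube and applying it to a 4 µL drop. Identical shaking doesn't give identical flow at the tip, and poorer mixing lets a detached tag recapture nearby nickel before it escapes. The drop also evaporates proportionally much faster, cooling and concentrating that 2 M salt, which could cause optical drift. Excluding the transfer jump removes an offset, but it leaves any change in slope.

Would that matter? Suppose the background loss in the drop were only 1% per minute, and the mutant were cleaved at 1.5% per minute. We'd subtract 2.5% and report zero. Wild type could still look convincingly faster, and all three replicates would share the error. We'd have turned reduced cleavage into abolished cleavage, and “detectable” doesn't help while the baseline's bias is unknown.

So I wouldn't write that sentence yet. Run identically loaded sensors of both substrates through the same wash into 4 µL drops of matched, protease-free buffer, which costs no enzyme. Use those slopes as the background, and make the claim only if the mutant is indistinguishable from its mock digestion.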